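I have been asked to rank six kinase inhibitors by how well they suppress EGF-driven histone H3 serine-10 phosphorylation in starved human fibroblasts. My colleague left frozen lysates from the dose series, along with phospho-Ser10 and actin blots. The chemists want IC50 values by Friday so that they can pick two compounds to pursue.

Before fitting inhibition, I need an induced signal to inhibit. In these cells, the detectable EGF increase sits on tails dimethylated at lysine 9, which many phospho-Ser10 antibodies cannot bind. These blots might have me ranking compounds on basal signal and noise.

I'll rerun the lysates for H3K9me2S10ph, with conventional H3S10ph and total H3 in parallel, using BSA blocking and linear exposures. First I'll spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Only the last should bind the new antibody. I also need cell cycle profiles, since a compound that changes mitotic numbers would shift this mark.

Not every lab sees the same pattern, so I'll compare EGF with vehicle on both phospho blots before committing. If the dual mark responds, I'll divide it by actin and calculate:

Percent response = 100 × (inhibitor plus EGF − vehicle)/(EGF − vehicle).

Fitting that against log concentration gives each IC50. The chemists will get those values labeled as dual-mark inhibition, with conventional H3S10ph reported separately.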